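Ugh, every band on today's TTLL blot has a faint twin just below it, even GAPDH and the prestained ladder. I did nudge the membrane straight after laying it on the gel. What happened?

The nudge almost certainly did it. Some protein starts binding as soon as the membrane touches the gel, even without current, so you got a faint print in the first position and the main transfer in the second. The doubled prestained ladder is the giveaway, since neither sample degradation nor antibody cross-reactivity could cause that.

Next time, hold the wet membrane in a slight U, touch the middle down first and let the sides fall. Roll out bubbles gently while holding one edge, and if it lands crooked, leave it crooked. Cutting it slightly oversized removes the temptation to adjust it. If twins appear without a nudge, the sandwich is probably slipping, so replace flattened sponges or add a sheet of filter paper.

Today's blot is fine for seeing whether your TTLL is there, but rerun the same lysates for quantification or a figure.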